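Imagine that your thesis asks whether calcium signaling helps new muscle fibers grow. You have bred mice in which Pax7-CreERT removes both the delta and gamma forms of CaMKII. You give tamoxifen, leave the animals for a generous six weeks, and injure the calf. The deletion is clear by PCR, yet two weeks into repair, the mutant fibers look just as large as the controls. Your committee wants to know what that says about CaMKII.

It says little so far, because removing a gene leaves its existing protein behind. A sleeping satellite cell can still contain CaMKII three months later, and the old fibers never lost the genes at all. The evidence for that persistence is early, but you can check by blotting freshly isolated cells.

How do you empty such a cell? You make it divide. Dose all groups, Cre-only animals included, with tamoxifen for six days and then weekly. At week 8, stop dosing and give cardiotoxin purely to use up the protein and build fibers from knockout nuclei. At week 16, take myoblasts from the repaired muscles of a spare cohort and show by western blot that CaMKII has disappeared. Then injure that same muscle in the remaining mice. Fiber area 14 days after this second injury is your answer.

Expect a reduction of only about an eighth, so start with six to eight mice per group and measure entire sections. Record fiber size and Pax7-positive cells before reinjury too, in case deficits carry over. And remember that both fibers and stem cells are now mutant, so small fibers do not prove failed self-renewal.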